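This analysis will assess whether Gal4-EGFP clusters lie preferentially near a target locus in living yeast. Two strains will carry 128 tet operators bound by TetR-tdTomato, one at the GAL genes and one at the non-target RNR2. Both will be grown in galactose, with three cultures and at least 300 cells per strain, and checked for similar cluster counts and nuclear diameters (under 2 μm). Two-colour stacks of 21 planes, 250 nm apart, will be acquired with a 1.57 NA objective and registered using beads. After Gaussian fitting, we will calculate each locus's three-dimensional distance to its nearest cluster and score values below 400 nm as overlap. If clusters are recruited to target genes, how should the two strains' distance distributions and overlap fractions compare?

What we actually measure is the distance from a red centroid to the nearest green one, so let's first imagine no recruitment. A 400 nm sphere occupies roughly 9% of a nucleus 1.8 μm across. Random placement would give about 9% overlap with one cluster and 25% with three, somewhat less near the nuclear edge. RNR2 estimates that baseline, which is why matching cluster counts and nuclear sizes matters.

Could poorer axial resolution distort the comparison? The axial blur is roughly 500–600 nm, but we locate a spot's centre more precisely, perhaps to 50–100 nm. That error lengthens short distances and moves some pairs across the cutoff. It would have to approach 400 nm to wash out recruitment, or differ between strains to invent it. With shared optics and bead registration, we expect only mild blurring of the contrast.

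What else could make a green spot at the locus? Bleed-through from the bright tdTomato array could, but both strains carry it, so it would reveal itself as a near-zero peak at RNR2 too. Gal4 bound directly to the GAL promoters could also contribute, since about six sites can hold roughly a dozen tagged molecules. That pushes in the predicted direction, although claiming molecules beyond those bound to DNA would need brightness evidence as well as proximity.

If clusters are recruited, we should see the GAL distribution shifted towards shorter distances, with an excess below 400 nm and a clearly higher overlap fraction than at RNR2. Its near peak will sit above zero because of localisation error, movement and the array's offset from the promoters, and a tail will remain from cells without a cluster at the locus. RNR2 should show a broader distribution at longer distances, with nonzero chance overlap. The excess at GAL over that baseline is our measure of preferential association.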